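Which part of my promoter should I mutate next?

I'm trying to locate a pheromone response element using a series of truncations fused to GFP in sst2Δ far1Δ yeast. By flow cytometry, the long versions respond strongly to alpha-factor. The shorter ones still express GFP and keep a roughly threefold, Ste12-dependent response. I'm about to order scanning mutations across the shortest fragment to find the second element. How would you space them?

Hold the order, because there may be no second element. Sensitized yeast, including far1Δ strains, can gain three- to fourfold in reporter per cell regardless of promoter, and that gain also depends on dose and Ste12. Rerun your truncations beside matched PGK1 and TDH3 promoter reporters. For each, subtract treatment-matched autofluorescence, divide by linear side scatter, and compare treated with untreated. Check that the constitutive ratios come out near one. If your shortest fragment does too, it has no detectable specific response, so mutate the interval where the corrected response disappears.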